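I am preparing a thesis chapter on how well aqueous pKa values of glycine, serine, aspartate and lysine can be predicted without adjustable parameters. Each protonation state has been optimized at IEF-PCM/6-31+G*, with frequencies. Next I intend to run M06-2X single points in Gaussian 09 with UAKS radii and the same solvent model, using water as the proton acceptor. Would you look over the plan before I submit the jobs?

What stands out is that you have anions and zwitterions, but no fitted offset to absorb systematic error. Their electron density spills beyond the cavity, and solvent models treat that spill differently. IEF-PCM with UAKS cavities can leave pKa values about two units high.

Keep your geometries and thermal corrections, but change the single points to `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`. Supply `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` in the extra PCM section. This should trim the root-mean-square error by half a unit to a unit, apparently by removing upward bias. The benefit depends on `ICOMP=4`, which compensates for escaped charge, so verify that the output reports compensation alongside cavitation, dispersion and repulsion. Resist enlarging the basis, which usually pushes predictions up again.

Put water and hydronium through the same procedure. For HA + H2O → A⁻ + H3O⁺, take pKa = ΔG/1.364 − 1.74, using kcal/mol at 298 K and 1 M throughout.

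These settings lack independent validation, so report signed errors separately for carboxyls, amino groups and side chains.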